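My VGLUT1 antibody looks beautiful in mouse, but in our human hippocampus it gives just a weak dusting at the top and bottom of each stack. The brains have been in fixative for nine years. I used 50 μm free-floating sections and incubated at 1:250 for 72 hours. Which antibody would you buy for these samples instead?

Retry yours first, since one incubation often underlabels long-fixed brain even when the epitope survives. Give new sections 18–24 hours of ultraviolet in buffered saline to reduce masking autofluorescence, then permeabilize and block. After 72 hours in primary at 4 °C, **swap in fresh primary at 1:250 for another 72 hours**. Skip retrieval and clearing. For 100 μm sections, use three primary rounds and two two-hour secondary rounds. Evidence is mostly qualitative, so check that puncta appear evenly through your stacks, against a no-primary control. Shop only if three rounds fail.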